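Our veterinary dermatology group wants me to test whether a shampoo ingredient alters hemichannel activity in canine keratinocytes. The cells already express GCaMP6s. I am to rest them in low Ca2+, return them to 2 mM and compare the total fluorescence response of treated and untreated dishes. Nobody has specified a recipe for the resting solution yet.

Most people would strip out nearly all the Ca2+ to maximize channel opening. Yet in keratinocytes the total signal can rest largely on a broad wave following the first spike, and dropping from 60 to 20 µM can wipe that wave out, sharply reducing sensitivity. I don't know whether dog cells behave this way. I'll therefore try 60 µM and levels on either side for 15 minutes, with and without a hemichannel blocker, watching for a second peak around 2–3 minutes. I'll pick the solution that keeps any such wave and best reveals block.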